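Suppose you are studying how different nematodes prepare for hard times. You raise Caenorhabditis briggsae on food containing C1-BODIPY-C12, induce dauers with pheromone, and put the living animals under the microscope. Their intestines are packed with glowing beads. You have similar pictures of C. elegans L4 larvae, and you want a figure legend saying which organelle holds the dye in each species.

You cannot borrow the answer from those L4 pictures. Even within C. elegans, the brightest structures are gut granules in late non-dauer larvae but mostly lipid droplets in new daf-2 dauers. Neither assignment is assured in your animals. So obtain a C. briggsae mutant lacking gut granules, as glo-4 mutants do in C. elegans, and compare dauers with matched age, induction, dye and settings. If the beads vanish, they were probably granules. If they stay, granules contribute little, and you can check for droplets with fixed Oil Red O staining.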